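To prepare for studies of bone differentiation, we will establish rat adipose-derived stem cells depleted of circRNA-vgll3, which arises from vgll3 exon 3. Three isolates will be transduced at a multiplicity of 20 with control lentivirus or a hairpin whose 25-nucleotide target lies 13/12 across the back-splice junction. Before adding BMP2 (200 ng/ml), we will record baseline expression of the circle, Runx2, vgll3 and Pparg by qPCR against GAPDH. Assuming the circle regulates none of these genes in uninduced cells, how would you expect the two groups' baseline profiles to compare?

A transduced cell first encounters virus and then, over several days, accumulates hairpin-derived guides in Argonaute. Viral entry may briefly stress it, but control cells receive the same multiplicity, and that response should largely subside while the cultures are established. At matched density and without BMP2, both groups should remain uninduced.

A loaded guide meeting the circle pairs across the back-splice junction and cuts it, after which the opened RNA is rapidly degraded. The same guide also meets linear vgll3 messenger RNA, raising the possibility of silencing the parent gene. There, however, it finds only about 12 or 13 matching bases at either end of exon 3. Efficient cleavage needs pairing from the seed through the centre and several bases beyond. One half lacks the seed match, while the other ends too early. Seed-mediated repression is possible, but a single coding-region site is usually weak. Appreciable loss would require the neighbouring exon to extend the match by chance, which the balanced design makes unlikely.

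The hairpin group should therefore show clearly less circRNA-vgll3, with linear vgll3, Runx2 and Pparg approximately equal to controls relative to GAPDH across the three isolates.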